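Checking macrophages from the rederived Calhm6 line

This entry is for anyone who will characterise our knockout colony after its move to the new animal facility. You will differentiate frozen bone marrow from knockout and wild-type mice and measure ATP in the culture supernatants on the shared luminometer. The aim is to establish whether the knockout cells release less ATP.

1. Set aside the CALHM1 calcium-removal protocol. For reasons not yet understood, it detects no mouse CALHM6-dependent release, so a true knockout would appear normal.
2. Dispense 150,000 unprimed macrophages per well into 48-well plates in regular calcium-containing medium. Equal numbers keep the genotypes comparable.
3. Add poly(I:C) (50 µg/ml), LPS (100 ng/ml) and ARL 67156 (1 mM) in one mix. This combination brings out CALHM6-dependent release while slowing ATP loss.
4. Treat control wells of each genotype with just ARL 67156, because both have a background of about 10 nM ATP.
5. Wait three hours. Do not replace the medium, as that discards the accumulated signal.
6. Run the luciferase assay with nanomolar standards in identical medium, because medium affects light output.
7. Measure LDH, since uneven lysis can pass for release. Slight lysis can still escape this check.
8. Calculate each genotype's gain over its controls. The knockout should retain about a quarter of the wild-type gain, so record the difference between the gains as the CALHM6-dependent release.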